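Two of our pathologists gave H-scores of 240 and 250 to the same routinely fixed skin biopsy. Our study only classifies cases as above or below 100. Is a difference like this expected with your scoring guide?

Yes, a 10-point gap on the 0 to 300 H-score scale is well within normal variation between pathologists. I don't have the particular guide you're using, but any visual H-score involves judgement, and calling just 10% of cells 3+ rather than 2+ produces exactly this difference.

Both scores are far above 100, so the classification is the same and there is no need to rescore or restain. Keep both original values and record the case as above 100. If you need a single number, follow your protocol or use the mean of 245.

Save joint review for cases where the two scores fall on opposite sides of the cutoff, and make sure your protocol says which group a score of exactly 100 belongs to.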